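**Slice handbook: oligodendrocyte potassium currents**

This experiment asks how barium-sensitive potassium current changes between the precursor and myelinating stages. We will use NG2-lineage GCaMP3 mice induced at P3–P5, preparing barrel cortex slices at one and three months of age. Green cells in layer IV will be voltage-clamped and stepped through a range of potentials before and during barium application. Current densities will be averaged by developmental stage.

1. **Use the I–V curve only for a first sort.** Precursors rectify, have sodium currents and are NG2+/CC1−. In at least one line of this type, under these conditions, the linear, CC1+/NG2− cells found by live fluorescence lack myelin basic protein (MBP) at both ages. Averaging them as myelinating cells would attach the current to the wrong stage.

2. **Survey spare fixed sections first.** Match age, region and induction, and stain for GFP (which detects GCaMP3), CC1 and MBP. GFP+/CC1+ cells with processes joining MBP+ sheaths show whether labeled myelinating cells are there to be found.

3. **Record with 5 mM biocytin, then fix.** The fill links each current measurement to an identifiable cell.

4. **Permeabilize overnight in 1% Triton X-100 with 10% goat serum.** Follow with anti-MBP at 1:100 in the same solution for four nights, since antibodies enter slices slowly. Stain for CC1 and NG2 as well to check the first sort.

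5. **Wash and add secondary antibody with fluorescent streptavidin.** Leave for two days at 4 °C. Streptavidin reveals the fill. Book the confocal for about a week after recording.

6. **Image in 0.3 µm steps.** Fine spacing helps you follow processes into sheaths. Score a cell as negative only if myelin at its depth is stained, because failed penetration also looks blank.

7. **Revisit step 2 if the fills lack MBP.** Abundant labeled myelinating cells mean that live selection is missing them, so try a reporter confirmed to stay bright at maturity. If there are few, an independent label for myelinating cells is worth trying.

8. **Name the groups from the staining.** Put only cells with MBP+ sheaths in the myelinating average. File the remaining linear, CC1+/NG2− cells under "putative differentiating oligodendrocytes, targeted by live fluorescence."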